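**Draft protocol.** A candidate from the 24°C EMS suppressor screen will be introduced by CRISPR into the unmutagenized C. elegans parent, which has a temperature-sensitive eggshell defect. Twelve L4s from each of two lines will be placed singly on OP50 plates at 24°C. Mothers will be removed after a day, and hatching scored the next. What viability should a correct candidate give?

**Comments.** The draft reads a graded improvement through an all-or-none event, at a setting picked for another purpose. Such tests miss whatever falls just short. In brain slices, a current kept low to prevent network bursts similarly leaves many directly connected neurons below firing threshold, and uncounted.

Here the event is hatching, and the setting was picked to screen whole mutagenized genomes. Viability could be near zero even with the correct candidate, inviting its rejection.

A recreated suppressor can need slightly milder conditions than its isolate, probably because it lacks the isolate's helper variants. As little as half a degree can matter, so amend the draft:

1. Locate the temperature at which parental embryos start surviving, descending from 24°C in 0.5°C steps.
2. Assay parent, isolate and both lines at every step, checking temperature at the plates.
3. Compare hatched fractions per mother within each temperature.
4. Report rescue confined to the cooler steps as partial suppression.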